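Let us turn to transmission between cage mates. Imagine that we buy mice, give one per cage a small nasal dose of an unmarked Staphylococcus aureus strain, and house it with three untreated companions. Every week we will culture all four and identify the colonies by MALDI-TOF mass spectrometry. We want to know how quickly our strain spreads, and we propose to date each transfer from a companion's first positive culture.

That instrument's routine identification gives us the species, which cannot establish transfer. Purchased female BALB/c mice given low-dose JE2 can yield another strain, probably a resident, with the same multilocus sequence type and no detectable inoculum. That is reason to check here, since even our donor might lack our strain.

So culture noses and feces from every shipment beforehand, and keep sham cages. Spa type those isolates, the inoculum, and colonies from donors and companions against verified stock. Compare genomes when types are shared or baselines unknown. Count a transfer only when donor and companion both yield our strain and baselines and shams lack it.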